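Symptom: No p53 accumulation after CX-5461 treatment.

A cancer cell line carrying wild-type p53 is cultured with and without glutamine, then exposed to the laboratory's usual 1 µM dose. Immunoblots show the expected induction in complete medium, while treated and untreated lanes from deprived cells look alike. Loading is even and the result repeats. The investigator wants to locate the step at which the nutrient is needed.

Titrate the drug in the deprived medium itself, reading pre-rRNA together with p53. A concentration that works in fed cells may not deplete pre-rRNA at all once glutamine is gone, so searching straight away for a downstream defect can mean studying a pathway that was never triggered. Loss of uL5 and uL18 translation does not account for this resistance, because their synthesis continues.

Set up the series. After roughly 16 hours in 0 or 4 mM glutamine, treat for 8 hours with vehicle, 1 µM or 10 µM, plus doses between them if you can. Quantify pre-rRNA by RT-qPCR of the 5′ external transcribed spacer, using each medium's vehicle as its baseline. Run an MDM2 inhibitor alongside to show that p53 can accumulate.

Read the pattern. When neither marker responds, the dose is probably inadequate. When both respond, as they can at about 10 µM, keep the lowest concentration that achieves this. Only a pre-rRNA fall with flat p53 points downstream. Expect that last pattern if glucose, amino acids and serum have all been removed, probably because translation is suppressed. Avoid refeeding such cells before harvest, since glutamine can then induce p53.

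Verify transcription. Use nascent RNA labelling, because the pre-rRNA pool equals synthesis rate multiplied by lifetime, and total starvation can double or triple that lifetime. For a decay measurement, sample for an hour after adding 20 µM actinomycin D. Regress the natural logarithm of abundance on time, take the slope as −k, and calculate the half-life as ln(2)/k.

Verify the mechanism. Topoisomerase II is another target of this drug. Blot for γH2AX, test whether the response requires uL5/uL18 by knockdown, and run an independent BMH-21 titration.

The tenfold increase is only a starting point, drawn from limited work in colorectal cultures. Repeat the series whenever you change the line or inhibitor, or move to dialysed serum.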